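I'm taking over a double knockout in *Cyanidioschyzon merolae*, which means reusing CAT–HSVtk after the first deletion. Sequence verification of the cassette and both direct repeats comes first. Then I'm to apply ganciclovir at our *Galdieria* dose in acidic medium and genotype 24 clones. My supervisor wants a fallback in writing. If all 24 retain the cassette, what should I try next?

A damaged construct is the obvious suspect, but sequencing will have excluded that before selection starts.

The untested part is the assumption that a drug lethal in one genus is lethal in another. Related hosts can respond quite differently with the same marker, and if unwanted cells are only slowed, they continue to outnumber a rare recombinant.

My 24 clones could thus be a sample of an essentially unselected culture. I might blame the repeats and rebuild a sound construct. For *C. merolae* that is only a suspicion, though ganciclovir does have little effect on CAT–HSVtk *Cyanidiococcus*, for no established reason.

Since HSVtk drugs don't carry over reliably between these genera, my fallback is 5-fluoro-2′-deoxyuridine. In *Cyanidiococcus*, 10 µg/mL kills most marked cells in a week, spares wild type, and yields marker-free growth at around three weeks. This removal strategy also works in *C. merolae*, but the dose needs confirming. I'll test 0, 2.5, 5, 10 and 20 µg/mL on both marked and wild-type cells without chloramphenicol. At day 7 I'll choose a dose that kills only the marked strain, keep that culture until it regrows, and check its clones by PCR and for chloramphenicol sensitivity.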